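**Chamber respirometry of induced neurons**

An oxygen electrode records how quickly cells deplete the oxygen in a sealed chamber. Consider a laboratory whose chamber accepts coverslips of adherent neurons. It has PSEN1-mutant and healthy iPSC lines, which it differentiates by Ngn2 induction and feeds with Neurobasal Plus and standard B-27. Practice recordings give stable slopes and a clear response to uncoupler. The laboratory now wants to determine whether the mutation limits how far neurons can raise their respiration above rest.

Respiratory reserve reflects the medium in which neurons grew, whichever instrument measures it. Standard B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably buffer mutant stress and can make the genotypes look alike.

Make 2% B-27 minus antioxidants the primary condition for every line from day 5, when doxycycline ends. Feed every three days, keeping sister coverslips in complete B-27. Record on days 12 and 20. A deficit can emerge by day 12 with co-induced miR-9/9* and miR-124, but may need until day 20 with Ngn2 alone. Avoid constructs carrying protective Bcl-xL.

Record the baseline, then add oligomycin, FCCP, and finally rotenone with antimycin A, titrating doses for the chamber. Calculate spare capacity as (FCCP rate − final rate)/(last baseline rate − final rate). Check nuclear counts and maturation markers before describing a lower ratio as vulnerability under reduced antioxidant support.

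Findings differ among laboratories, and the antioxidant explanation is unproven. Use the sister coverslips to check whether the medium matters in your system.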